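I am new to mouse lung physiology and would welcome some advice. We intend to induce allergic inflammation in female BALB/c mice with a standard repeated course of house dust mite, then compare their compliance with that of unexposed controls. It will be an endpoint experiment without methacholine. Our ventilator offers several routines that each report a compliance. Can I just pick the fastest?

Those routines measure different quantities, because compliance varies with lung volume and with how the lung was previously inflated. In your model, the choice can decide whether you see anything. Oscillometry after deep inflations reads almost normal. A partial pressure–volume loop, begun with air in the lungs, reads a little low. A full-range loop, begun with the lungs degassed, reads about a third low.

Schedule the measurements one to three days after the final dose, since the deficit fades. Collect any oscillometry and partial loops first. Then, with the mouse deeply anesthetized, ventilate with oxygen and close off the trachea so that the gas is absorbed. The mouse will not recover from this. Raise the pressure steadily to 40 cmH₂O, lower it to −10 cmH₂O, and calculate volume change per unit of pressure identically in both groups.

When you write it up, say which maneuver you used and claim no more, as a lower value here is not proof of impaired everyday breathing. Build your experiment around full-range compliance as its primary endpoint.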